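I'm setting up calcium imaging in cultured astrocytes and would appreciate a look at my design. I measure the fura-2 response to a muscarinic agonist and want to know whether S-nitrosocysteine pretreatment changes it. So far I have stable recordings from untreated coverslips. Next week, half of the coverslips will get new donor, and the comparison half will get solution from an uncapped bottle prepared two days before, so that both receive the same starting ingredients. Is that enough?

Add untreated and pH-matched vehicle coverslips, and count the bottle as another treatment. Identical starting ingredients do not make its decomposition products harmless. In brain-section G protein assays, similarly aged S-nitrosocysteine can all but eliminate receptor responses, even muscarinic ones that fresh donor enhances. Whether this happens in living astrocytes is unestablished, but it would make your new donor look falsely stimulatory.

Prepare fresh donor immediately before use, verify it near 335 nm, and shield it from light. For each condition, subtract its own resting signal from the agonist peak, then express that rise as a percentage of the untreated rise.

Challenge bottle-treated cells with several agonists, including one whose response fresh donor leaves alone. General suppression disqualifies the bottle. Accept it as a control only if responses match untreated and vehicle cells.

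To establish specificity, attempt reversal with 1 mM dithiothreitol, including a dithiothreitol-only group, and compare fresh S-nitrosoglutathione, nitroprusside and 8-bromo-cGMP. Reversible effects unique to S-nitrosothiols support S-nitrosylation, although they cannot distinguish it from S-thiolation.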